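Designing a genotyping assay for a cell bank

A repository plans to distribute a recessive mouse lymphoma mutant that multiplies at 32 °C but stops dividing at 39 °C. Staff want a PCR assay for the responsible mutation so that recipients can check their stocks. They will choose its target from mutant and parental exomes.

An assay designed from missense candidates alone may track a harmless passenger. Total absence of a protein can also make growth depend on temperature, as is known for DIAPH3 in one mouse cancer line, FM3A. The search should therefore cover every new homozygous truncation and substitution, including those in genes apparently unneeded at 37 °C. Narrow these to cell division genes, then test normal cDNAs against a vector control under cool and warm conditions. Design the primers only after rescue identifies the gene, whichever class of variant it carries.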